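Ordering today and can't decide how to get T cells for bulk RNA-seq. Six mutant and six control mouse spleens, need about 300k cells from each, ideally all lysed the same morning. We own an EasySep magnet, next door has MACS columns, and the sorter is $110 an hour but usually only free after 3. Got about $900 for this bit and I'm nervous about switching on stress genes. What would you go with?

I'd order the EasySep mouse T cell negative selection kit. It takes about 20 minutes per round, typically gives 90 to 95% purity, and one kit should fit your budget, though check today's price.

1. Practice on a spare spleen, ideally one per genotype, to check purity (step 6) and RNA yield.
2. Work in three batches of two mutants and two controls, alternating genotypes and harvesting each batch just before processing.
3. Mash spleens through 70 µm strainers into cold PBS with 2% FBS and 1 mM EDTA. Skip red cell lysis and warm digestion to limit stress.
4. Select from about 25 million splenocytes in 0.25 ml, checking the kit's minimum volume. This should give a few million T cells. Follow the specified incubation temperature, but otherwise keep cells cold.
5. Immediately pellet 300,000 cells, lyse in 350 µl RLT Plus with 2-mercaptoethanol, and freeze on dry ice. Freeze a duplicate as insurance.
6. Stain leftovers for CD3, CD4, CD8, CD44 and CD62L, since subset shifts can masquerade as expression changes. If the mutation could affect NK development, add NK1.1 (NKp46 and CD122 in BALB/c) and compare CD3-negative NK carryover between genotypes. Depending on the cocktail, immature NK cells lacking CD49b can slip through and contribute granzyme and perforin transcripts.

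Extract all twelve together later with a micro-scale RNA kit, and borrow a second magnet if you can.

Untouched MACS selection is equally reasonable if next door has a multi-position magnet, but budget for columns. I'd sort only if you need a specific subset or the mutation substantially changes T cell composition or NK carryover, and would then harvest after lunch.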